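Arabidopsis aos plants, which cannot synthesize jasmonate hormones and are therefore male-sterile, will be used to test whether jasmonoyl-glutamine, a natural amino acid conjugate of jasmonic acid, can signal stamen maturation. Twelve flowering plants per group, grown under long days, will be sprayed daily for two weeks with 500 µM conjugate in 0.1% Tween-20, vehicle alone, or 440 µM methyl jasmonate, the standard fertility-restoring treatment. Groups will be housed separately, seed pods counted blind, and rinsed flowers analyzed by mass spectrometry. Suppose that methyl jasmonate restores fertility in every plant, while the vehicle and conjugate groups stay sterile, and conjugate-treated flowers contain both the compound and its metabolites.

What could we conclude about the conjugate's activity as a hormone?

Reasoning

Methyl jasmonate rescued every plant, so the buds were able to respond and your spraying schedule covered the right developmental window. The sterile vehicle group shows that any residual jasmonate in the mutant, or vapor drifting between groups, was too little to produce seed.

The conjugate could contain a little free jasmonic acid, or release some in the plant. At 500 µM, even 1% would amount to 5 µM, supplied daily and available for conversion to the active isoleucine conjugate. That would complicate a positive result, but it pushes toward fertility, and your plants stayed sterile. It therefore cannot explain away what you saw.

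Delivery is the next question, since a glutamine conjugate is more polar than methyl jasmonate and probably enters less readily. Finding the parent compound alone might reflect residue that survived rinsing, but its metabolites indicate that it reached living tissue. But which tissue did it reach? Your extract pools whole flowers, while the stamens that need the signal are enclosed in buds. Uptake and breakdown in sepals alone could give the same spectra. Methyl jasmonate is volatile and uncharged, so its success says little about where a polar conjugate travels. Nothing in the design shows that an active conjugate would pass this test.

The natural benchmark is jasmonoyl-isoleucine. You could not predict its performance from these details, but it has been found experimentally that spraying it essentially fails to restore fertility, although it is the established hormone. Poor access to the anthers is the suspected reason, and the evidence remains limited.

You could conclude only that this spray does not restore fertility, and I am confident that hormonal activity would remain an open question. Add a group sprayed identically with 500 µM jasmonoyl-isoleucine. If it stays sterile too, as I expect, find a delivery route by which it does rescue before judging the glutamine conjugate.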